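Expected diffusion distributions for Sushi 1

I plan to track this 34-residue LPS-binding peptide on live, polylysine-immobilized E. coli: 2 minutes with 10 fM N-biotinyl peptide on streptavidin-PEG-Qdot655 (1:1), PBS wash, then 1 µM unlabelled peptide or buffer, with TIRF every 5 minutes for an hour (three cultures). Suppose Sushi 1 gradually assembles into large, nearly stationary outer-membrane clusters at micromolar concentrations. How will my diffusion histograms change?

Let's picture what we are tracking: a few peptides bound to LPS, each carrying a dot roughly 20 nm across, surrounded after the chase by a huge excess of unlabelled peptide. The unlabelled material builds the clusters, and our tracers report being caught in them.

First we should consider the dot's size. It would be a serious obstacle to crossing the envelope, but these clusters form in the outer membrane, which the tethered dot can reach from outside. Drag from the water is small beside drag in the membrane, so the anchor sets the motion. The dot might hinder tight packing, but the tracer only has to join a cluster's edge or become trapped with its LPS to slow down.

Next, 10 fM is only about six dots per nanolitre. A rough diffusion-limited estimate gives at most one dot per ten or twenty cells in two minutes. We will need many fields, but that limits the number of tracks without changing their mobility.

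Finally, LPS moves slowly anyway, and some dots will stick to the polylysine. If nearly every dot started at our localization floor, we couldn't see further slowing. A peripherally bound peptide can move between LPS molecules, though, so we can reasonably expect a mobile starting population. We keep only tracks on cells, use glass-bound dots to define the floor, and let the buffer arm show any slowing caused by an hour of immobilization.

We therefore expect the two arms to start alike. With 1 µM peptide, weight should progressively move from the mobile part of the histogram to a peak at very low diffusion coefficients, probably passing through a broad or two-peaked stage. The median falls and the immobile fraction rises, with the slow peak's position set by localization precision. The buffer histograms should stay roughly unchanged.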